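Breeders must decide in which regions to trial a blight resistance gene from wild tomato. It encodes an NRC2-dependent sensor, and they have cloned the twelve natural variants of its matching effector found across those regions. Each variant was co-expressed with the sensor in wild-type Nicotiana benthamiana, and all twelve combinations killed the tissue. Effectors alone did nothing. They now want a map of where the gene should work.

The map depends on which variants are recognized, so consider how a dead spot arises. The sensor activates an NRC helper, and the helper kills the cell. Either an effector starts this process, or the foreign sensor activates a resident helper unprompted. The second route would give twelve positives whatever the variants were, and effector-only controls cannot expose it.

To separate the routes, express the sensor alone in wild type and nrc2/3/4 plants. If both stay healthy, the existing scores stand. If only wild type dies, the scores are uninformative and the resident helpers are implicated.

Lower expression may leave that pairing active, and an added tomato helper would not remove it. It follows that you need the knockout, with a replacement helper to restore signalling. Try donor NRC2 first, requiring no death alone or with the sensor, and death with a known compatible sensor-effector pair. Donor origin does not guarantee this.

Now co-deliver sensor, validated helper and each variant into the knockout, beside a no-effector control. Map only effector-dependent responses, and confirm predicted protection in stable transformants.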